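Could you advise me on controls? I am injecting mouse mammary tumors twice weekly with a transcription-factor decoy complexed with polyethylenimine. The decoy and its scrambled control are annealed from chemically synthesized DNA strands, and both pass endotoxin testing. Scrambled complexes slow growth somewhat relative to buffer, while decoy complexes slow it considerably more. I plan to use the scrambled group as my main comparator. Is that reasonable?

Yes, go ahead. If these were plasmids harvested from bacteria, an active control would make me suspect an immunostimulant that endotoxin testing misses, and I would repurify with Triton X-114. Your strands are synthetic, so that source of contamination is absent. Polyethylenimine complexes can have antitumor activity of their own, which your scrambled group accounts for. Match the DNA dose, polymer ratio, and schedule, then compare decoy and scrambled growth curves to estimate the sequence-specific effect. Report scrambled versus buffer separately as the background from the formulation.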